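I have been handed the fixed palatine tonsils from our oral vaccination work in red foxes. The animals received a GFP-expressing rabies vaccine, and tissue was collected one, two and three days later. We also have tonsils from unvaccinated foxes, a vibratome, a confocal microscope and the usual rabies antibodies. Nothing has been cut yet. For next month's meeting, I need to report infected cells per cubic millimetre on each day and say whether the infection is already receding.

In fox tonsils, GFP and viral nucleoprotein (N) mark the same cells on day 1, but from day 2 some cells stain strongly for N without visible GFP. Probably N builds up in stable inclusions while soluble GFP is lost sooner. Counting green cells, or even double positives, could give me a false decline. I will let N define infection and treat GFP as an attribute.

I will sample slices of about 150 µm systematically, keeping the surface epithelium where the foci lie. They get rabbit anti-N, an Alexa 568 secondary and Hoechst. If I clear them, I must check that GFP survives.

I need to search the tiled overviews in the N channel, or I will miss dark foci before counting even starts. Then I will take sequential stacks at 405, 488 and 561 nm, fine enough to resolve inclusions. Any nucleated cell counts if its cytoplasmic N exceeds a threshold set from unvaccinated tissue and secondary-only controls.

Only then will I read GFP, listing double-positive, N-only and GFP-only cells by fox and day. N-only cells should contain cytoplasmic inclusions, and I will flag debris or signal confined to phagosomes. GFP-only cells need checking for autofluorescence or poor antibody penetration.

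Density is (double-positive + N-only cells) / surveyed volume, including regions without foci. I will plot it beside GFP-based density and f, the fraction of N-positive cells lacking GFP. A double-positive count recovers only 1 − f of the infected cells. The evidence is thin and qualitative, so I must measure f for each day.

If green counts fall while N holds steady, I will suspect reporter loss. N can linger, so I cannot claim productive infection without independent evidence. Nor would negative slices prove that vaccination failed.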